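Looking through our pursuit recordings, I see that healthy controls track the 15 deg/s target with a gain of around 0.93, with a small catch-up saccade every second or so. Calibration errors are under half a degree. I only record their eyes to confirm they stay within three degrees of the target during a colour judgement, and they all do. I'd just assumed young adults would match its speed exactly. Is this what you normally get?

Yes, that's normal. Healthy young adults typically show pursuit gains of about 0.9 to 1.0 at this speed, so 0.93 with a small catch-up saccade every second or so is good tracking. Pursuit is driven partly by the target's image slipping across the retina, and the eye usually runs a little slow, with saccades making up the difference.

Your numbers also agree with each other. At 15 deg/s, a gain of 0.93 leaves the eye falling behind by about one degree each second, which is just what one small saccade a second would correct. Even with half a degree of calibration error on top, that sits comfortably inside your three-degree window.

Since the recordings are only there to confirm that people stay near the target during the colour judgement, and they all do, I'd keep the setup and criterion as they are and carry on collecting. There's no need to reject trials for these small saccades. In the methods, give the target speed, calibration accuracy, window size and proportion of trials that met the criterion. If you also report the gain, say whether saccades were removed before calculating it, as that is what readers will assume.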